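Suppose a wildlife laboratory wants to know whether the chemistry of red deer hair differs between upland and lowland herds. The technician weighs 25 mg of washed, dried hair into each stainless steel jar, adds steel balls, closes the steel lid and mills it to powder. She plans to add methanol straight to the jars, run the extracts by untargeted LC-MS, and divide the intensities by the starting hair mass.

Should she move the powder first? That matters when steel beads have been striking plastic, because solvent extracts contaminants from the scratched wall, and these can suppress real signals. In that case you transfer the powder dry and weigh what arrives. Here, though, both jar and lid are steel, so there is no plastic wall to damage. She should extract in the jars as planned, with her usual process blanks alongside. All the weighed hair meets the solvent, which makes the starting mass the right denominator.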